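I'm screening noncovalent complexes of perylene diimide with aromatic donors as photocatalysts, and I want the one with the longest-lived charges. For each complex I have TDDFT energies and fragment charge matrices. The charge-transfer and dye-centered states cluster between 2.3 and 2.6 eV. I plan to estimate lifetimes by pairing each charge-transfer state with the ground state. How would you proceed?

Your matrices come from adiabatic states that blend local and charge-transfer character. Pairwise analysis multiplies the resulting transition-charge error by the large ground-state gap, potentially inflating recombination couplings 30- to 100-fold, even for fairly pure states. Separation couplings typically shift within threefold either way.

Use multistate fragment charge difference. Diagonalize the donor-minus-acceptor charge matrix over the ground and all low-lying states, transform the Hamiltonian accordingly, and rediagonalize within the neutral and charge-transfer blocks. Read the couplings between blocks.

Findings differ among labs, so add states until the values stabilize and check against a measured lifetime.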